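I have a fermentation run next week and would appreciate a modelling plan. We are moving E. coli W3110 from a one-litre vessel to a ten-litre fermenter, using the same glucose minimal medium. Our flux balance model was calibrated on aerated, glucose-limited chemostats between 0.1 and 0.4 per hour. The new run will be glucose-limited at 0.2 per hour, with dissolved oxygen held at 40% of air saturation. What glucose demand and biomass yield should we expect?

Changing the ATP maintenance at the sight of the word "fermentation" would give you the wrong yield. That change is needed when an aerobically calibrated model is applied to cells growing without oxygen. The fitted total, which absorbs errors in respiratory efficiency, is roughly 70 mmol/gDW/h in fast aerobic E. coli, whereas anaerobic cells sit near 20 with little dependence on growth rate.

Your dissolved oxygen will be at 40%, so the cells will respire just as they did during calibration. Any overestimate of respiratory ATP remains offset by the maintenance fitted alongside it. You are also keeping the strain, medium and limitation, and staying within the calibrated growth range.

Leave both maintenance parameters alone and keep oxygen uptake open. Constrain growth to 0.2 per hour and solve for the lowest glucose uptake. Divide growth rate by that uptake for the yield, and multiply uptake by total dry biomass for hourly demand. Reports on maintenance vary among groups, so check dry weight and glucose consumption once the larger vessel reaches steady state.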